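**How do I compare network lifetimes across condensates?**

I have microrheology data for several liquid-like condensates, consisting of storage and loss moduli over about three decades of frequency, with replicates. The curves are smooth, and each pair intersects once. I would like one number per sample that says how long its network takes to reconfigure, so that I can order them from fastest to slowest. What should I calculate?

**Best answer**

You want the slower time from a fit to two Maxwell components.

Inverting the intersection frequency is exact for a single component. However, condensates often have both a fast mode, attributed to chain conformations, and a slow one, attributed to network reconfiguration. Once the fast viscosity exceeds roughly a quarter of the slow viscosity, the inverse crossover lies nearer the fast time, however clean the intersection looks. It can be severalfold to over tenfold too short, and your ranking could compare different motions in different samples.

1. Express frequency as ω in rad/s, multiplying hertz by 2π.
2. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] together. Both curves share the nonnegative viscosities η₀ and η₁ and the times τ₀ < τ₁. Use logarithmic or error-weighted residuals and several starting guesses.
3. Compare simpler models using residuals and an information criterion. If τ₀ is indistinguishable from zero, fix it there, leaving η₀ω in G″. Keep just one mode if that suffices.
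4. Bootstrap your replicates, and confirm that 1/τ₁ falls inside the measured range. The standard error can approach 50%, and a poorly constrained τ₁ calls for lower frequencies.
5. Check that η₀ + η₁ matches G″/ω at low frequency and roughly agrees with the viscosity from bead tracking.
6. Order the samples by τ₁, leaving differences within uncertainty unresolved. List τ₀ and η₀/η₁ alongside it.

Avoid substituting the low-frequency limit of G′/(ωG″), which averages the two times by viscosity and so also comes out short. For any sample where you have only the intersection, label its inverse a crossover time and treat it as a lower bound under this model.

How often the bias matters is uncertain, so let your own η₀/η₁ values guide you. The molecular assignments are inferred, and gels, rapidly aging samples or broad spectra may have no single reconfiguration time.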